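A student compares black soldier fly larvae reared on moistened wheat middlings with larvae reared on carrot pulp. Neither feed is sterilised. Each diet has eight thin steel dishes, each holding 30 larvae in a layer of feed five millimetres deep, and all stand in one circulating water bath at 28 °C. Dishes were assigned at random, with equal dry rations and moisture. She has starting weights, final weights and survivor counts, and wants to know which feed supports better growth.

Weight differences arise from both the feed and the conditions it creates. In bulk, moist feeds heat themselves on different schedules and can differ by over 20 °C midway yet match at harvest, so deep boxes need core readings throughout rearing.

Here, however, the feed is five millimetres deep in steel surrounded by circulating water. Heat escapes too quickly to accumulate, and both diets stay near the bath temperature. Proceed as usual: compare mean weight gain with Welch's t-test, taking dishes as replicates, and report the difference, its confidence interval and survival.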